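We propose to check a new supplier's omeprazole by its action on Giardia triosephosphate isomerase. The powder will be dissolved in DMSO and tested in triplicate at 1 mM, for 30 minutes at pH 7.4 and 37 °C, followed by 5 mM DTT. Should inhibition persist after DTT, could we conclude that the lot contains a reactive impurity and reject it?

This treats a departure from textbook behaviour as evidence of a second substance. But pure compounds also depart from it when the conditions behind that behaviour are missing, because other reactions can take over. DTT reversibility is expected of omeprazole that has been activated by acid. Your assay provides no such step, so its criterion would condemn a perfectly good lot.

Unacidified omeprazole itself modifies this enzyme's cysteines in a form that resists reduction, probably a thioether at benzimidazole carbon 2. Adding DTT prevents more inactivation without recovering either activity or free thiols. Persistence therefore says nothing about contamination.

Assess purity by HPLC with mass spectrometry. If you keep the enzyme assay, run a certified standard with the same pH history, compare inactivation rates, and state that neither sample is expected to recover with DTT.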